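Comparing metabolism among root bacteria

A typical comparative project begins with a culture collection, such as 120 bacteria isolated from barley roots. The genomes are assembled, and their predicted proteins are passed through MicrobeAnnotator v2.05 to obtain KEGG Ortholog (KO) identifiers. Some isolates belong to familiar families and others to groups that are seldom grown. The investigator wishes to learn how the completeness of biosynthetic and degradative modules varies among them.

KO assignments arise mainly from comparing proteins with KOfam profiles, which are statistical models of protein families. Most profiles have a bit score threshold that separates members from lookalikes, but those built from very few sequences have none. KofamScan and anvi'o skip these by default. MicrobeAnnotator v2.05 instead accepts every match to them, including matches no better than chance, and records each as an ordinary KOfam call. Completeness calculated from its raw output is consequently inflated, most severely where a single KO completes a module.

The essential correction is to eliminate these calls. Consult the metadata of the release used, list the KOs that lack a numeric threshold, and purge them from every genome. When one is needed, derive a threshold by scoring the profile against its own source sequences and taking the minimum, then restore only the hits that attain it. Few should be expected to return. An e-value limit is an inadequate substitute, since relatives with different functions may pass it. If rescoring is impossible, designate the dependent modules as unassessed.

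Hits to all other profiles are kept when they meet their thresholds. Those thresholds, however, reject some true homologs, particularly in seldom-studied families. To recover them, obtain the unfiltered search output, searching again if it was not saved. For each unannotated protein, consider all hits having an e-value of 1e-5 or less and a bit score of at least 50% of the relevant threshold. If they name exactly one KO, assign it, and otherwise leave the protein unannotated. Anvi'o implements this rule, although the fraction should be specified explicitly.

Finally, recalculate completeness, representing each protein by its accepted hit of lowest e-value. Review the changes at each stage, and trace short modules that are unexpectedly complete in unrelated families. The procedure has been evaluated only computationally, in bacteria, and a recovered enzyme may act on a related substrate. Decisive calls therefore warrant inspection of reference alignments, domains, and adjacent pathway genes.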